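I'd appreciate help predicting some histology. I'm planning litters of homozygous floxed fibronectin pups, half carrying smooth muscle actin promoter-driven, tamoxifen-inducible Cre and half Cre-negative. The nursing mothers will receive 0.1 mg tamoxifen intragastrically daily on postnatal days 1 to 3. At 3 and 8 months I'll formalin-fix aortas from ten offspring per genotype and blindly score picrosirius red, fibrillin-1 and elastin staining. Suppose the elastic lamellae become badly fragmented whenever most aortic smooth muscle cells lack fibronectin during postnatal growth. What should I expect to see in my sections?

Expect essentially normal aortas in both genotypes at both ages, with continuous elastic lamellae and similar collagen and fibrillin-1 staining. This regimen is unlikely to delete fibronectin from most smooth muscle cells.

The problem is who receives the tamoxifen. A dose of 0.1 mg daily is typical when given directly into the stomach of a newborn pup, where it amounts to roughly 50–70 mg/kg. In a 30 g mother it is only about 3 mg/kg, and just a fraction reaches the milk, to be shared across the litter. Induction through milk generally needs a milligram or more per day for the mother. You should get sparse recombination at best, with neighbouring cells still secreting fibronectin, so your condition for fragmentation would not be met. Normal sections would therefore say little about whether fibronectin is needed.

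Give the dose directly to each pup on days 1 to 3. Before ageing the cohort, confirm recombination and fibronectin loss in the aortic media of a few pups. With efficient deletion, you would expect fragmented lamellae in the Cre-positive animals.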